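A dose of the hormone αMSH too small to act alone can transform a screen in pigment cells. It replaces a signal from neighbouring skin cells, letting apparently inactive extracts reveal that they amplify it.

Dense gel is similarly undervalued when tested with blood vessel cells alone. Around a shaken brain organoid, it resists breakage and still delivers cells that form networks. Both stripped-down tests remove what makes the candidate useful.

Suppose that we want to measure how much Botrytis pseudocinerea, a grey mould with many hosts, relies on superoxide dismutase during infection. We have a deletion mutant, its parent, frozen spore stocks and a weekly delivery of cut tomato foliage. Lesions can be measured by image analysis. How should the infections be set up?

The convenient material offers just one environment, and a defence earns nothing where its threat is scarce. The enzyme corresponds to the extract or dense gel, and plant oxidants to the hormone or shaking. We should suspect underestimation, because detached tomato largely hides such defects in B. cinerea, although a weaker burst remains conjecture and this species needs checking.

Since no single supplement is known to correct the assay, pilot attached bean, Nicotiana benthamiana and Arabidopsis beside tomato. Inoculate simultaneously in three runs, and test for a strain × host interaction. Then compare normal with burst-impaired Arabidopsis. If plant oxidants restrain the mutant, weakening the burst should help it proportionally more than the parent.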